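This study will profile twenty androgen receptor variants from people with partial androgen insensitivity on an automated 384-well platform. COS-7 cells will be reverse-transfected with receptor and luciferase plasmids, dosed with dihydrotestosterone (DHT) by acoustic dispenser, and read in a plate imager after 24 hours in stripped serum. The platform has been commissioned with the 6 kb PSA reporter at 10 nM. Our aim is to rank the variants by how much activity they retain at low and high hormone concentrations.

**Expected response.** Reporter and doses will be fixed only after calibration in these cells. Extrapolating from 10 nM using receptor affinity could overstate low-dose induction by an order of magnitude, because a natural promoter can switch on late and steeply. We provisionally expect no PSA induction at 0.1 nM and at most about twofold at 1 nM, too little for ranking. Evidence across laboratories is inconsistent, so the analyst must test this expectation first.

**Calibration.** Wild type will receive vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM with both PSA and a tandem response element reporter. The closely spaced doses resolve the rise, and the highest two probe the plateau. The tandem reporter will supply the low-dose endpoint, provided it responds well at 1 nM and has acceptable vehicle background.

**Model.** Each reporter will be fitted separately to fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c denoting concentration. We will estimate n, since a unit slope cannot accommodate a greater than tenfold increase in baseline-subtracted signal across one decade of dose.

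**Flat wells.** Every plate will carry 10 nM controls and both reporters. Absent low-dose PSA induction will be provisionally attributed to the promoter when the high-dose control and tandem reporter both respond.

**Variant effects.** Signals will be divided by receptor protein level and scaled to vehicle-treated wild type to retain basal differences. We will report 100 × (variant / wild type − 1) for vehicle and every responsive dose, because the sign may change with concentration.

**Confirmation and scope.** Leading variants will be retested on PSA within its responsive range, as promoters occasionally disagree in direction. Changes in cells, serum, ligand or receptor expression will trigger recalibration. No threshold will be inferred for endogenous genes.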